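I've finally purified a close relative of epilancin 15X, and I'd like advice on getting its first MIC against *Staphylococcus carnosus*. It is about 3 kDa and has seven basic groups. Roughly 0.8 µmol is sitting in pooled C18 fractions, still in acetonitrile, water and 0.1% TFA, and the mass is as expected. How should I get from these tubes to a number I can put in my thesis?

Most people would dry the fractions and add water, but that leaves trifluoroacetate paired with the peptide. With epilancins, this can raise the MIC markedly, although the anion is too dilute to influence the bacteria itself. Budget four to five days to replace it with chloride.

1. Add enough water for the fractions to freeze well, and lyophilize them. Save a small sample.
2. Dissolve the remainder in 2 mM HCl. One equivalent in mL is µmol × basic groups ÷ 2, or 2.8 mL for you, so 5.6 mL supplies two.
3. Freeze in liquid nitrogen and lyophilize overnight. **Go through the acid addition and drying at least three times.**
4. Reconstitute in sterile water, determine the concentration, and recheck the mass.
5. Assay twofold dilutions from 20 to 0.01 µM.

Evidence for the benefit comes from 15X and gives no firm fold change, so test your saved sample alongside, with replicates at matched molarity. If your exchanged peptide seems surprisingly weak, look for remaining trifluoroacetate by fluorine NMR before attributing that to its structure.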